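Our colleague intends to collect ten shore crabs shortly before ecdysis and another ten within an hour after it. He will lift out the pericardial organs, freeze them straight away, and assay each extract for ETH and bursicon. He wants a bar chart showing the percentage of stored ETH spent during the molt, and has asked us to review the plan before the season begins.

Most people would first look at bursicon and, if it held level, accept any fall in ETH as secretion. That reasoning needs the two peptides to sit in the same places, and they don't. ETH boutons crowd the anterior and posterior bars next to the branchiocardiac veins, whereas bursicon is also plentiful in the ETH-poor ventral trunks. A partial intermolt organ can yield around twentyfold less ETH, probably because those bars stay behind. Near the molt, the tissue is fragile and almost invisible.

We recommend two additions. First, he should take both organs intact from three to five intermolt crabs, extract one whole, and separate the other into the vein regions and the rest. Assaying both peptides will show whether the pieces add up and whether the rest keeps bursicon while losing ETH. Second, he should grade every experimental organ before freezing and reject incomplete ones on anatomy alone.

We approve the percentage chart only for organs verified as whole at both stages. Failing that, he should plot recovered amounts and make no depletion claim.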